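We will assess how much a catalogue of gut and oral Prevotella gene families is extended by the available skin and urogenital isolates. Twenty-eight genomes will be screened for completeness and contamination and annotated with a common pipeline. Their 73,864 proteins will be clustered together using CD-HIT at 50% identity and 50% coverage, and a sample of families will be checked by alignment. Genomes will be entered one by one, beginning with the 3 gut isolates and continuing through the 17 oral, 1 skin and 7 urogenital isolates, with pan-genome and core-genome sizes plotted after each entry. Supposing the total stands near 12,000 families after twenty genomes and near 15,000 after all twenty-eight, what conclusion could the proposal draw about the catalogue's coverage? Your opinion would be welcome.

The proposal compares a defined starting catalogue with the same catalogue after eight more genomes are added. Entry order shapes an accumulation curve, since early genomes take the credit for shared families, but it cannot alter this comparison. All proteins are clustered together, so the twenty gut and oral genomes contain the same families however they are arranged, as do the full twenty-eight. Entering the skin and urogenital isolates last is exactly what the question requires.

The difference is about 3,000 families, or an average of roughly 375 per added genome. Common annotation, contamination screening and alignment checks support treating these as real additions at the stated clustering thresholds.

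The proposal can conclude that the gut and oral catalogue covers about 80% of the families found in these twenty-eight genomes. The available skin and urogenital isolates together extend it by about 25%, so the original catalogue misses a substantial share of the Prevotella gene diversity in this collection.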